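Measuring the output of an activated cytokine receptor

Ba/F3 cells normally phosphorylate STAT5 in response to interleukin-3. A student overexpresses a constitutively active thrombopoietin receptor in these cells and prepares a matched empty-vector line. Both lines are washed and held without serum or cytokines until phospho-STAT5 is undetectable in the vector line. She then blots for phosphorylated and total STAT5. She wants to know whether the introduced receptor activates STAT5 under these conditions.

Divide phospho-STAT5 by total STAT5 in each lane, and compare the two lines across independent cultures. A reproducible increase shows that the receptor activates STAT5.

More care is needed when a native receptor is already producing the signal. An overexpressed receptor may then occupy a partner that both need, such as JAK2, and remove more signal than it adds. These starved cells, however, have no detectable baseline to lose. The ordinary comparison therefore answers the question, and there is no reason to add a culture with extra JAK2.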